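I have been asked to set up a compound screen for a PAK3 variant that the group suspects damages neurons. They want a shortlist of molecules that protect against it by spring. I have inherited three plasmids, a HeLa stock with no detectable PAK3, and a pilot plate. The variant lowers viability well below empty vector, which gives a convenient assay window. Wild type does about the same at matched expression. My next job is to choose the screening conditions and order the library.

The shortlist will only be useful if the death I screen against depends on the mutation, and the pilot does not show that. These cells may contain PAK1 and PAK2, close paralogs of PAK3. If extra normal kinase simply pushes the total too high, I could spend months finding compounds that relieve overexpression. Nor can I dismiss the variant, because that same overload could be covering its real effect.

I will first measure the paralogs that overlap with or bind PAK3, in this stock and ideally in neurons. If none is appreciable, I can skip depletion. Otherwise I need vector, wild type and variant, each with and without knockdown of the abundant ones.

I will start with cells plated near 70% confluence and give 7.5 nM control or targeting siRNA in RNAiMAX a day later. Plasmid follows after 24 hours, at 1 µg/mL in Lipofectamine 2000, left overnight and followed by 24 hours of recovery. If knockdown sickens the vector wells, I will ease it back.

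At harvest I need viability, caspase activation and parallel blots for depletion and equal PAK3 levels. I will divide by the vector value for the corresponding siRNA, then fit the construct-by-siRNA interaction across independent repeats. A second siRNA will guard against off-target effects.

The result that justifies ordering the library is healthy wild-type wells beside dying variant wells after knockdown. A merely inactive variant should look like vector, so that pattern would support a toxic gain of function and give me my screening background. If both still die, I go back to knockdown efficiency and plasmid dose.

I know of no evidence that PAK3 is masked this way, and there is little for other proteins. I will therefore also request patient-derived and corrected cells, to check that toxicity occurs at native levels and eases when the variant is lowered.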